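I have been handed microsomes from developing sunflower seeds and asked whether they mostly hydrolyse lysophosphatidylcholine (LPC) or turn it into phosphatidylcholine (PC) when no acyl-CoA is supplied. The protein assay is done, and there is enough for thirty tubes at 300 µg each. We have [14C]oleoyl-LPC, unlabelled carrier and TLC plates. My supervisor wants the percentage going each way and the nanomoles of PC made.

First I must measure the membranes' own LPC, because that sets my dose. I will isolate it by TLC and quantify its methyl esters by gas chromatography against an internal standard. Safflower's pool, about 14 nmol/mg protein, would mean roughly 4 nmol per tube, but sunflower may differ. My addition, A, should equal or fall just below the measured amount per tube, E.

Generous carrier is tempting, but a large excess can make free fatty acid the main product and hide transacylation. Evidence for that switch is thin, so I will try 0.5, 1, 2 and 5 times E, sampling over 15 minutes at 30 °C. If counts are weak, I will raise the specific activity.

I also need the diacylglycerol band, since its label probably comes from new PC. With T as PC plus diacylglycerol counts and H as fatty acid counts, my transacylated share is T/(T + H).

Finally, native LPC dilutes my label about twofold. I will use S = stock specific activity × A/(A + E) and report approximately T/(2S) nmol PC, assuming both pools mix and react alike.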